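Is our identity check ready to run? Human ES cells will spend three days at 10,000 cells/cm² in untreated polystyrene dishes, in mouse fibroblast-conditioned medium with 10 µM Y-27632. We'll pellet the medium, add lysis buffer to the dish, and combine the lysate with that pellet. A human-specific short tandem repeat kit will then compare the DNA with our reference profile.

Stray mouse DNA won't confuse the profile, because your kit is human-specific.

Your culture does pair a nominally nonadhesive surface with an additive that changes adhesion, which can put cells where nobody collects them. In conditioned medium with sustained 10 µM Y-27632, sparse human ES cells attach to untreated plastic and self-renew mostly as separate cells, their myosin II-dependent junctions loosened. Yours will probably do so too.

That would matter if you were measuring aggregation or harvesting only the liquid. But you recover both attached and floating cells, and their arrangement cannot change their repeat lengths. Go ahead with the combined lysate, extract the DNA, and compare the profiles as usual.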